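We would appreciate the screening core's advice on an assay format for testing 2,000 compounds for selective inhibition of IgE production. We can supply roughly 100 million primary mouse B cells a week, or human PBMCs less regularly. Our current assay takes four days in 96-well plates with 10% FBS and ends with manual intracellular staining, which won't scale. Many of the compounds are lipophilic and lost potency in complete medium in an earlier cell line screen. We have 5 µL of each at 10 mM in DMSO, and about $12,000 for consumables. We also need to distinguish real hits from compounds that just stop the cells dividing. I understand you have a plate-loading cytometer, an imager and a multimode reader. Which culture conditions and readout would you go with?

I would screen mouse B cells in 384-well plates, keep 10% FBS, and measure secreted IgE on the multimode reader, with imaged cell counts from the same wells. Lower serum could recover some potency, but may also weaken the IgE response, partly because FBS supplies glucocorticoids that promote IgE switching. Reserve one tested lot, and save PBMCs for confirmation.

- Start with 10,000 cells in 50 µL of complete RPMI with 50 µM 2-mercaptoethanol, 20 ng/mL IL-4 and 1 µg/mL anti-CD40, or your established doses.
- Add compounds on day zero at 10 µM and 0.1% DMSO. Each well needs 50 nL, so your stocks are ample. Use acoustic or pin transfer if available, or dilute through complete medium to limit precipitation.
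- Run seven plates on each of two weeks, using about 27 million cells per run. Include DMSO, no-IL-4 and antiproliferative controls on every plate.
- Collect supernatant around day five for IgE HTRF and freeze the spare. Add Hoechst and a dead-cell dye to the cells, spin briefly and image.

First, run a pilot comparing days four to six, two cell densities and 2, 5 and 10% FBS. Aim for a Z′ near 0.5 and agreement with your intracellular stain. Adopt lower serum only if IgE per cell holds up alongside viability. If only IgE falls, try adding 100 ng/mL corticosterone, which compensates for brief serum withdrawal but may not for days in low serum.

Because switching depends on division, normalizing to cell number won't remove every cytostatic compound. Titrate an antiproliferative drug, plot IgE against live count, and pick compounds falling well below that curve. Test their saved supernatants for IgG1, then take the best 30 to 50 into dose response on the cytometer with CellTrace. A selective hit lowers IgE within matched divisions while sparing IgG1. Also spike hits into an IgE standard to catch assay interference.

I would allow $6,000 for detection, $2,500 for culture and $3,500 for the pilot and follow-up. Get a quote for about 5,500 HTRF wells first. If cost or sensitivity disappoints, a 384-well ELISA is the best alternative, provided you can automate washing.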